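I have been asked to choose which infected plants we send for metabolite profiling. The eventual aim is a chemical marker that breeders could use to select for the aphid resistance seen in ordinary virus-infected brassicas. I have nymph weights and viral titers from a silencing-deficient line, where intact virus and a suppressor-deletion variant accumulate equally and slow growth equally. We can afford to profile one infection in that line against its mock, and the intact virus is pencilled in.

I should profile whichever infection reproduces the mechanism of intact virus in ordinary plants. The mutation could switch deterrence to toxicity without changing weights, sending our breeders after the wrong chemistry. So I'll first record phloem ingestion electrically and measure growth after transfer to healthy plants, for both viruses in both hosts, against each host's mocks. Reduced feeding with recovery indicates deterrence, sustained feeding without recovery suggests toxicity, and other outcomes settle nothing. The deletion variant may prove the right sample. If neither matches, I'll ask to profile ordinary plants instead.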